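A measurement that responds to several things overestimates the one it is named after.

When dye is coupled to a preparation of virus-like particles, contaminating cell vesicles can take almost all of it, probably because their surfaces offer more suitable proteins. The resulting "particle labelling" belongs largely to vesicles.

Similarly, calipers placed around a small tumor in a mouse's cheek enclose muscle as well. The "tumor volume" may be mostly normal tissue, however often it is remeasured. In both cases, a bystander supplies signal that is attributed to the target.

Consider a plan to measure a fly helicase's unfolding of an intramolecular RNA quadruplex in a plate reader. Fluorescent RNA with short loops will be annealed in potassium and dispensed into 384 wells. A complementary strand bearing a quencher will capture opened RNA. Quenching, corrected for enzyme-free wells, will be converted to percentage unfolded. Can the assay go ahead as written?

Each well returns one number for all capture events, so any second route to capture raises the estimate. The intended fold is the counterpart of the particles or the tumor. The bystander is intermolecular quadruplex, which can form during the same annealing. Enzyme-free wells cannot reproduce its dismantling by helicase, and an untouched intramolecular fold could thus be scored as a good substrate.

On gels, trapped duplex can arise wholly from the intermolecular form while the intramolecular form persists. The evidence is narrow, and this enzyme may differ, so first run a native gel time course under the plate conditions, using a trap without quencher. Measure the intramolecular (M), duplex (D) and intermolecular (H) bands, and divide each by M + D + H. Calculate unfolding as 1 − m(t)/m(0), where m is the intramolecular fraction, with and without helicase. If H is negligible throughout, use the plate reader. Otherwise, measure unfolding from the loss of M on gels.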